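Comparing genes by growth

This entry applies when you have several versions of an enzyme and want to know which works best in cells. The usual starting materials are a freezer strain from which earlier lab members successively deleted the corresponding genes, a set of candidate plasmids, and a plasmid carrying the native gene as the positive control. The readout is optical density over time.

The positive control shares the host's editing history, so any background defect slows it too and can make unequal enzymes tie.

1. Grow the wild-type parent, native rescue and empty-vector host in one medium, because only the parent shows healthy growth.
2. Divide the rescue's exponential ln(OD) slope by the parent's to measure recovery. Expect some loss from plasmid burden.
3. If recovery falls far short, remake only the necessary deletions in a healthy parent, since the damage may lie anywhere.
4. Recheck recovery and test every candidate, because earlier rankings may be noise.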